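What does a quality filter remove besides rubbish? When bacteria are compared from sequencing reads, the program SKA2 treats short sequences seen fewer than five times as errors. With modest amounts of data, plenty of real sequences are that rare too. True differences disappear, and the isolates seem more closely related than they are.

Or take proton currents in small suppressor cells from mouse tumours. The currents are minute, and leakage around the electrode shifts the voltage at which they seem to change direction. Demand the textbook size and voltage, and you would probably throw out many good recordings. Both rules confuse being weak with being false.

Now try a plan from microscopy.

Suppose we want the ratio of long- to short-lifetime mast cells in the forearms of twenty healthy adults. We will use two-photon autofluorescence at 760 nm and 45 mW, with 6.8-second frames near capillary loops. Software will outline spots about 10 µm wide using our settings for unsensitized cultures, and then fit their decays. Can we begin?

The outlining step is our filter, and faint cells are our rare sequences and minute currents. If faintness goes with lifetime, the ratio is at risk. And it does, in a direction you could not guess from culture. There, long-lifetime cells are the brighter ones. In living dermis, for reasons unknown, short-lifetime cells outshine them about 2.5 to 2.7 times. Our ratio would probably be too low.

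So first we calibrate on long-lifetime cells in skin. Measure both groups at the same depths, hold the power at a safe level, and multiply the pilot exposure by the photons required divided by the dim group's binned count. Expect nearly three times what the bright group needs. Set the threshold to retain those dim cells, then rescan several fields for longer with it lowered further. If the ratio rises, we were still missing cells and must adjust again.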